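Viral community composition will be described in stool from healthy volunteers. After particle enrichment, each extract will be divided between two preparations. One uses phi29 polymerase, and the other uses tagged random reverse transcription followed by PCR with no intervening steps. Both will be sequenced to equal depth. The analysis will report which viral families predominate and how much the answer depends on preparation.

Where Microviridae dominate after phi29, we predict comparable or somewhat greater dominance after the second preparation, sequence-independent single-primer amplification (SISPA). It recovers single-stranded DNA (ssDNA) without dedicated second-strand synthesis and may favor it, so it cannot serve as an unbiased control.

We will first record maximum primer carryover as reverse transcription concentration multiplied by transfer volume, divided by PCR volume. A few tenths of a micromolar could supply the second tag.

Reads will be mapped to study assemblies plus a gut virus catalog and RNA virus references. We will tabulate families and genome types, then repeat without Microviridae and Caudoviricetes to reveal masked differences. Comparisons will be made within donors, because people generally differ more than enriched workflows do.

Agreement will be reported as inconclusive about true abundance. Because supporting evidence is limited and findings vary among laboratories, we will check a subset with ssDNA-compatible libraries made without preamplification. Standard unamplified libraries are unsuitable for this check because they underrepresent ssDNA.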